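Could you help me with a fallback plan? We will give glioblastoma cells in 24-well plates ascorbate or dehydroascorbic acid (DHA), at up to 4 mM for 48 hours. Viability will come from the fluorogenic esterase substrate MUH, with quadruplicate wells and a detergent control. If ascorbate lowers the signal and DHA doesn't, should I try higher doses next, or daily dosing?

Your measure of viability is a reaction performed by the very cells you are treating. Whenever a treatment can reach the step that makes a signal, the signal can part company with what it represents. Electrophysiologists meet this when sucrose, applied to release a neuron's vesicles, also raises the recording's resistance, so that the vesicles seem to refill less than they do.

Your vulnerable step is ester cleavage. Fewer cells, each more active, would look like an untouched culture, and you would escalate a dose that already works. That explanation is untested, but the discrepancy does occur in glioblastoma cells: MUH can barely move at 4 mM DHA while the protein stain sulforhodamine B (SRB) falls by up to half, even though both detect ascorbate's toxicity.

So keep your doses and add a readout. Straight after reading MUH, wash the same wells, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, and stain with SRB. Count cells in parallel wells. If stain and counts both fall, base your conclusion about DHA on them.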